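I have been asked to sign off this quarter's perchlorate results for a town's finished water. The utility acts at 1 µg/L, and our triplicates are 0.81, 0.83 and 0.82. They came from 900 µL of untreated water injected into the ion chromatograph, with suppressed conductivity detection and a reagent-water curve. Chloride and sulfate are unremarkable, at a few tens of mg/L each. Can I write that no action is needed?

Everyday anions can make perchlorate near 1 µg/L read 30–50% low in large injections, because it elutes distorted on their tail. More volume or less perchlorate worsens the loss, and my triplicates would all share it. Not every laboratory finds this, so I will spike similar perchlorate-free water at 1 µg/L, inject 900 µL and divide its response by an equal reagent-water standard's. Then I will divide 0.82 by that recovery. Anything under 82% makes this a probable exceedance, which I will have confirmed by mass spectrometry.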